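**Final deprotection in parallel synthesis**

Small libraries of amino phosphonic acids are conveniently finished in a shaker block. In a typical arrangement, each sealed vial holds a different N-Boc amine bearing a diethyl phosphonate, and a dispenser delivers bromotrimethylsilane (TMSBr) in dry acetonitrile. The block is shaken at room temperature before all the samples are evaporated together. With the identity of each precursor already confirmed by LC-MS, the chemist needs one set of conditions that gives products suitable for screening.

Charge every vial with both 3-mercaptopropyl silica and triethylamine before dispensing TMSBr, starting with three to four equivalents each of thiol and base. Otherwise, ethyl bromide released from the esters can alkylate the unmasked amines, even at room temperature. Omitting base does not ensure protective protonation, and later evaporation cannot reverse the damage. The supported thiol captures ethyl bromide as a thioether that is filtered off before hydrolysis. Because the evidence covers one compound family, test representative members first and examine the desalted products for N-ethylation by LC-MS and proton NMR.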